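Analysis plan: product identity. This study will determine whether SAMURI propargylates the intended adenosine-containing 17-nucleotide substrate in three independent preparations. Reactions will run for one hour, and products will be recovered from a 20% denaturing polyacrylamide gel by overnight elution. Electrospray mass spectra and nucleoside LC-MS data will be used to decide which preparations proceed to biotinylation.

Expected shifts from unmodified RNA will be +38 Da for crude aliquots measured immediately and +28 Da after purification. Short N3-propargylated RNA undergoes this change while remaining clickable, so a single +38 Da criterion would reject successful preparations. Digests will be searched at m/z 296.13, since 306.12 misses the converted product. Ring opening with formyl loss will be reported as the probable explanation, leaving open whether workup or elapsed time is responsible. Every +28 Da preparation will be tested with biotin azide and accepted if its band shifts relative to unclicked product.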